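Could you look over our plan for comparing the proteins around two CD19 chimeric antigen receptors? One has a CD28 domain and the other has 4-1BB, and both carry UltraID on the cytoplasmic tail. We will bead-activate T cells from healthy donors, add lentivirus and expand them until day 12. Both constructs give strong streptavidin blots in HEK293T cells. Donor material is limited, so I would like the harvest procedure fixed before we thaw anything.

The natural first move is to borrow the cell-line pulse of 50 µM biotin for 10 minutes. In expanded donor T cells, that can produce a blank blot even when the fusion is well expressed. Build your plan around 500 µM for 16 hours instead. The cells' own demand for biotin may compete with the ligase, although that explanation is unproven.

1. Transduce to about 20% to limit overexpression, and sort the positive cells. Confirm that both receptors are expressed.

2. Prepare untransduced cells and cells carrying UltraID on an inert protein of similar size. Match their activation state to that of the receptor cultures.

3. Grow everything in your normal biotin-containing medium. Depleting biotin to reduce background risks stress and inflammatory responses, so let the controls account for background.

4. Spend a small portion of the cells on a pilot at 37°C. Run 500 µM for 16 hours alongside 500 µM for 2 hours and 50 µM for both durations. Give every population a sample without added biotin. Use an aqueous stock, since 50 mM biotin in DMSO would bring in 1% solvent.

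5. Wash thoroughly, lyse and blot with streptavidin. Keep those washes for the pulldown, where free biotin competes for the beads.

6. Adopt the lowest dose and briefest incubation giving clear signal over the unsupplemented sample and bands distinct from the inert fusion. Verify that viability, CD69 and cytokine output are unaffected.

7. Scale up, saving total lysate in case the receptors change protein abundance differently. Look for known partners and repeat the screen before trusting a difference.

Overnight labeling sums all the neighbors from that period and can increase background. For a narrower view after antigen contact, try 500 µM for about 2 hours. These amounts have limited support, so let your pilot make the final choice.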